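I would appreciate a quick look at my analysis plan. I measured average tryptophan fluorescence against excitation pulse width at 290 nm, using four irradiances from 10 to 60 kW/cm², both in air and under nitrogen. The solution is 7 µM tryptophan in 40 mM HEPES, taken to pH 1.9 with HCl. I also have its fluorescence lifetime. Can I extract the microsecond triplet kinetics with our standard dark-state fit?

Yes, go ahead. Acid causes trouble when there is little or no buffer, because slow protonation changes apparently brighten tryptophan over 0.5–10 µs and obscure the triplet. Your solution contains 40 mM HEPES, which makes that effect negligible even at pH 1.9, so you need no proton-exchange term.

Fit the irradiances globally with the usual triplet, radical and slower dark state, using your measured lifetime. Let the triplet decay rate kt differ between air and nitrogen. With build-up rate b, the triplet relaxes at b + kt and has amplitude b/(b + kt).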